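A hasty reader, seeing phage grow freely on bacteria with an altered CRISPR defence, would declare that defence dead. Yet the same bacteria may still reject incoming plasmids. Repeated rounds of infection probably hide partial protection. More generally, a test suited to a strong performer can give a weaker one no score at all.

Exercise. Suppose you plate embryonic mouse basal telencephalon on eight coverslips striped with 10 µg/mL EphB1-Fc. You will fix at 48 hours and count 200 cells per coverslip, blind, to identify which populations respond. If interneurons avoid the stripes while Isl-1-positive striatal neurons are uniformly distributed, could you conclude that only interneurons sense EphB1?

Solution. Both populations face a single test strength, and any response needing more will read as zero. Interneurons resemble the intact defence, and striatal neurons the variant written off too soon. The conclusion would be false: they sense this coating, but do not accumulate on it.

Unlike the microbiologist, you can keep your assay. Trapping these neurons takes more EphB1-Fc than repelling interneurons, so test fivefold higher before declaring them unresponsive. Set 50 µg/mL with 80 µg/mL clustering antibody against 10 µg/mL with 30 µg/mL, and include matched Fc-only controls. Scored separately, interneurons should avoid both coatings, and striatal neurons should collect on the stronger one.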